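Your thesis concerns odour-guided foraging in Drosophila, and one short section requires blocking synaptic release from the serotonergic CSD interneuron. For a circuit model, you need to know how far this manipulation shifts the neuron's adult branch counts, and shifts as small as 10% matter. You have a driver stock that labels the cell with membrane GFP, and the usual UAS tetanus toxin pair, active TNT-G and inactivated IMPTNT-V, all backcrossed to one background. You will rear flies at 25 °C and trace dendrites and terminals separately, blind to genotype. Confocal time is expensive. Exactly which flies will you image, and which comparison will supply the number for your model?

Our first instinct is to compare active with inactivated toxin, since that is the usual way to attribute an effect to synaptobrevin cleavage. But the model needs the distance between a manipulated neuron and a normal one. The usual pair supplies that only if IMPTNT-V leaves branching untouched, and we have no measurement showing that it does.

Losing protease activity does not guarantee that a foreign protein, expressed throughout development, is harmless to a growing arbor. The two transgenes also sit at different insertion sites, which backcrossing does not equalize. A small effect might be irrelevant in a behavioural control, but here it could decide the answer. If the inactive line raised counts by 10% and the active line by 20%, we would report about 9% and miss half the shift.

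The driver crossed to the shared background gives us the baseline we need, with the same single dose of driver and GFP. An extra UAS transgene might dim the label slightly, but one toxin insert is unlikely to hide branches in well-exposed stacks. Expression during development is part of the manipulation we will use, so we need no temperature switch. Blind tracing and common rearing cover scorer bias and temperature.

Would a third group earn its confocal time? IMPTNT-V would help explain why branching changed, but it would not enter our estimate of how much. Those hours are better spent on precision. If counts vary by about 15% between flies, detecting a 10% shift takes roughly 35 per group.

We will image about 35 driver/TNT-G flies and 35 toxin-free progeny of the driver crossed to the background stock, matched for age and sex. The model gets the percentage difference from those toxin-free flies, separately for dendrites and terminals, as the manipulation's total effect. We will leave IMPTNT-V unimaged. Its effect on branching is only a risk, but we are confident this baseline answers our question.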